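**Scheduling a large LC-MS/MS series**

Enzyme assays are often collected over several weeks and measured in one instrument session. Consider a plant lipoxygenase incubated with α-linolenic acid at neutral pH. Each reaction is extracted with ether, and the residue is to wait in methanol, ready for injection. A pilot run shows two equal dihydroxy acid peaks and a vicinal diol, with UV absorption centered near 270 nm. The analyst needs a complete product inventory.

These diols suggest a leukotriene A-type epoxide. Although leukotriene A4 lasts only seconds in buffer, some 15,16-epoxytriene from α-linolenic acid apparently outlasts a 30-minute incubation and extraction. While the vials wait, methanol converts it into two equally abundant 9-methoxy-16-hydroxy acids. An acquisition method listing only the expected products misses them entirely.

Extract with minimal acid, remove water and evaporate without heat. Inject promptly, or hold the residue in about 1 mL of dry acetonitrile at −80°C under argon in amber glass. Keep a comparison portion in methanol. In negative mode, monitor m/z 323 for the adducts as well as 309 for the diols, remembering that acidic aqueous eluents may also open the epoxide.

An equal pair that grows only in methanol indicates that epoxide survived extraction. Confirm its identity by GC/MS, report it as a solvent artifact, and add its calibrated molar amount to the hydrolysis diols when estimating epoxide formation.

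Survival has been inferred in just one enzyme system, and aprotic storage is untested, so check stored portions against fresh ones.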